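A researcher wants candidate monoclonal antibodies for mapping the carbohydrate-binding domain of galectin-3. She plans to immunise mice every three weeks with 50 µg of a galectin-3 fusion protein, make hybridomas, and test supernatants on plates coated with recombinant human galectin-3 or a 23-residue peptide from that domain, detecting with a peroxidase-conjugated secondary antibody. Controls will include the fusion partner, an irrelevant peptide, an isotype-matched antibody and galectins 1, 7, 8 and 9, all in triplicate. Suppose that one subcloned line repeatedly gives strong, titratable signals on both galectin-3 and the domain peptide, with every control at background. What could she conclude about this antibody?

Repeated, titratable signals from a subcloned line indicate reproducible binding by a single antibody. The controls then remove the main alternative explanations. The negative fusion partner shows that the antibody is not directed against the other part of the immunogen. The irrelevant peptide argues against general stickiness, and the isotype control shows that the signal does not come from nonspecific immunoglobulin binding or the detection reagents. The lack of signal on galectins 1, 7, 8 and 9 shows that it distinguishes galectin-3 from those relatives.

The peptide result locates the binding site. Since 23 residues are sufficient for binding, the epitope, or at least its essential core, lies within that stretch and is probably linear. Binding to the full protein shows that recognition does not depend on an artificial end of the peptide.

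Adsorption to plastic can partly unfold a protein, so might the antibody be seeing only distorted galectin-3? That would require its epitope to be hidden or differently shaped in the folded domain, which is possible for a linear epitope. However, unfolding does not change the sequence, so it could neither move the epitope to another domain nor explain away the discrimination among proteins coated in the same way. It would matter for a later claim that the antibody captures soluble galectin-3 or blocks sugar binding, but selecting a mapping candidate depends on neither claim.

She can conclude that she has a monoclonal antibody that recognises human galectin-3 in ELISA, binds an epitope within the 23-residue segment of the carbohydrate-binding domain, and does not detectably cross-react with the four other galectins tested. It is a good candidate to take forward for mapping that domain.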